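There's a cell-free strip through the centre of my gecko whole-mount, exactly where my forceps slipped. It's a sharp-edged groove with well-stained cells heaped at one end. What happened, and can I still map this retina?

Your forceps almost certainly scraped off the ganglion cell layer and pushed it to the end of the groove, which explains both the sharp edges and the heap. You can very likely still map the retina, as long as you treat the damaged area as missing data.

Trace the strip and the heap as one exclusion zone, with a margin of about 50 to 100 µm, or wider if the neighbouring cells look dragged or bunched. Focus through the edges to find where the layer returns to its normal plane and spacing. Count on your usual grid everywhere else, and record sites inside the zone as missing, because zeros would create a false trough. Don't count the heap either, as it would give you a false peak. A few extra sites along each side will help the contours, though they should stay out of the systematic sample used for total numbers.

The main question is whether the groove crosses the densest region. If it's only a grid spacing or so wide and densities are similar on both sides, interpolate across it and show it hatched on the map. For total cell number, fill in the missing area from the adjacent densities and report what percentage of the retina that was.

If density climbs towards the groove, you may have lost the peak. That matters most in a diurnal gecko, since many have a fovea small enough for one scrape to remove. In that case, keep this retina for general topography, report its highest count as a lower bound, and take peak density and acuity from the other eye or another animal. I'd drop it from the totals too if much of the high-density region is gone.

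For the next mount, float the retina onto the slide in buffer, hold it only at the margin, and flatten it with a fine wet brush. Clearing the vitreous first helps, because it catches on forceps and drags the surface with it.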